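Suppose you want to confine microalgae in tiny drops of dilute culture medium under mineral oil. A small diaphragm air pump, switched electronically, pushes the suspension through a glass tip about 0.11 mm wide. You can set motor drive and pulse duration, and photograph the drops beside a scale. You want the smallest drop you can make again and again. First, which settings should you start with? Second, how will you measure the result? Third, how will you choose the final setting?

**1. Starting settings.** The telling detail is that the pump fires in pulses, so pressure governs how brief a stable pulse can be. Begin at full drive and 10 ms. With watery liquid and a tip this size, expect a minimum near 25 nL at that duration or less. Reducing the drive seems gentler, but stable ejection then takes longer pulses, and the minimum roughly doubles.

**2. Measurement.** Photograph several drops per setting and convert each diameter with V = πd³/6, using only round, unbroken drops. A diameter of 363 µm corresponds to 25 nL. Calculate the mean and standard deviation, expecting scatter of about 15% whatever the pressure.

**3. Final choice.** Keep full drive and vary duration to locate the stable range, since too brief a pulse fails at any pressure. Repeat at reduced drive with the same needle and suspension, because the figures above come from one pump design. Fit volume against duration within each stable range, and check your choice on fresh drops. If full drive gives the smaller stable drop, use its shortest stable pulse. Otherwise, take the setting that reaches your volume with less scatter.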